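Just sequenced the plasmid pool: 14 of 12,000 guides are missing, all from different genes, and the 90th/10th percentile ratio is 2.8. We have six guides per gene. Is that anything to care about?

No, that's a very good library, and I'd go ahead and make virus. You have detected 99.9% of the guides, and a 90th/10th percentile ratio of 2.8 is comfortably inside the usual limit of about 10. Losing a handful during synthesis and cloning is normal, and each affected gene still has five guides, which is plenty for calling hits. There's no need to reclone or spike them back in.

The job now is to preserve that evenness. Aliquot this prep and package directly from it. If you ever need more, electroporate from the original stock, aim for 500 to 1,000 colonies per guide, and sequence the new prep before using it.

Make one batch of virus large enough for all replicates, freeze it in single-use aliquots, and titre a thawed aliquot on your screening cells under the conditions you'll actually use. Aim for about 30% transduction so that most infected cells receive one guide. For 500x coverage, you need 6 million transduced cells, which means starting with about 20 million in each of two or three independent infections. If you expect subtle depletion and the cells are easy to grow, 1,000x is worth the extra flasks.

Keep at least 6 million cells at every passage and harvest, and carry that coverage into the PCR, where it's easily lost. For diploid human cells, that means about 40 µg of genomic DNA per sample, split across reactions, followed by roughly 6 million mapped reads. Freeze a spare pellet each time in case an extraction fails.

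Save today's counts as your plasmid reference, and take an early cell pellet just after selection to check that representation survived infection. In the analysis, exclude the 14 missing guides and any with very low starting counts (under about 30 reads is a common cutoff), since their fold changes will be mostly noise.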